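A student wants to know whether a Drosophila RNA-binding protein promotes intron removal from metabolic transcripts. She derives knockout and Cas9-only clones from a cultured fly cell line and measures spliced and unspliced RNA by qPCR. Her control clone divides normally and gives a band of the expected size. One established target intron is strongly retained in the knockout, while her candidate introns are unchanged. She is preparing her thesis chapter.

**Question 1. What must she measure before calling the candidates independent of the protein?**

She needs the control's protein level relative to the original fly line, because selected clones can function with much less than normal. She should grow them together and blot the clones beside a parental dilution series, with a loading marker. How often clones run low is unknown, so she has to check.

**Question 2. Why doesn't the responsive intron settle the matter?**

It may need only a trace of protein. An intron requiring half the normal amount would be equally retained in a knockout and in a control expressing one sixth. Further replicates would preserve that misleading agreement.

**Question 3. What should she do if the control is low?**

She should compare spliced/(spliced + unspliced) in the knockout, parental cells and controls with near-parental expression, including several known targets. Graded rescue up to the parental amount tests dosage, and acute RNAi in parental cells addresses compensation. Until then, her chapter should say that a role at normal expression has not been excluded.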